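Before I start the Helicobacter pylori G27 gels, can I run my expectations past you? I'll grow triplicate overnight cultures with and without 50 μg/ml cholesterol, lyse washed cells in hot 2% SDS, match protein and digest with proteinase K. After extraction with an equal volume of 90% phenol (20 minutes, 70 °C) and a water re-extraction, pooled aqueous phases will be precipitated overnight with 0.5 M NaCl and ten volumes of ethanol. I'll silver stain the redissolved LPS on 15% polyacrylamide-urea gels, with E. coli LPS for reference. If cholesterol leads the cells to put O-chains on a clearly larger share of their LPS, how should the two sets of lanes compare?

The cholesterol lanes should show a stronger ladder or smear of slow-running, O-chain-bearing LPS relative to the fast lipid A–core band near the bottom. That core band should take a smaller share of the signal, although it may still look dark because silver saturates easily. More molecules carrying chains doesn't mean longer chains, so the smear needn't move upwards.

I did wonder whether the extraction could skew this, since phenol and ethanol don't recover every LPS form equally. But both sets get identical treatment, you re-extract and pool the aqueous phases, and salt with ten volumes of ethanol overnight should bring down short and long forms well. Twenty minutes in phenol at 70 °C shouldn't strip O-chains either. A modest shared bias would shift both patterns together and wouldn't erase a clear difference.

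So go ahead, run the replicates side by side with the same development time, and compare the O-chain-to-core ratio within each lane. The E. coli lane confirms separation and staining, though its band spacing needn't match.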